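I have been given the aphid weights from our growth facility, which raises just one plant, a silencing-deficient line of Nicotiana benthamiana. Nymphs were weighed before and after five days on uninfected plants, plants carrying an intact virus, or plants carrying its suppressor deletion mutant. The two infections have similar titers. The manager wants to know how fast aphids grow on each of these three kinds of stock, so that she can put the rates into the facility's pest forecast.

Do I need anything beyond these weights? A silencing-deficient host causes trouble when it stands in for a normal plant and someone wants to explain normal infection. Aphids may be put off feeding in one background and poisoned in the other, while growing equally badly in both. For that question I would want electrical feeding records and growth after transfer to healthy plants.

But this line stands in for nothing. It is the only plant the facility grows, and the forecast uses net growth, whatever its cause. The balance has measured exactly what the manager needs, on the right host.

I will therefore do the standard analysis. For every nymph, I will subtract the natural log of its first weight from that of its last and divide by five days. I will average within plants, compare the three groups by analysis of variance, and send her the mean daily rates with confidence intervals. My covering note will say that they apply to this line, these viruses and the aphid clone tested.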